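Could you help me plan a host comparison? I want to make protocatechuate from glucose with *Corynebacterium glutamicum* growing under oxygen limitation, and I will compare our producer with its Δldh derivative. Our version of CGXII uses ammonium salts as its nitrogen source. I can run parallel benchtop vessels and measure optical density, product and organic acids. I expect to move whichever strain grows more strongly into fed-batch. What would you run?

I would not let growth decide. When the product is 3-amino-4-hydroxybenzoate, an oxygen-limited Δldh strain grows poorly in CGXII lacking urea, yet outproduces its parent. Urea improves its growth, though nobody knows why. The evidence covers one strain in a lysine-producing background, so you need to test whether it carries over to protocatechuate.

Grow both strains side by side, with and without urea, in replicate. Compare several doses, since no best dose is established. Match agitation, aeration and volume, because two probes reading zero do not show equal oxygen supply. Measure biomass, titre and acids at common times. Product per biomass can help you shortlist, but check titre too, as low biomass alone raises that ratio.

If urea improves the mutant's growth without costing titre, give it to both strains in fed-batch. If both gain equally, treat it as a general medium improvement. If it does nothing, look for another limit, but keep the mutant if its titre is good. Measure acids again in fed-batch, and pick the host on titre and yield in the same medium.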